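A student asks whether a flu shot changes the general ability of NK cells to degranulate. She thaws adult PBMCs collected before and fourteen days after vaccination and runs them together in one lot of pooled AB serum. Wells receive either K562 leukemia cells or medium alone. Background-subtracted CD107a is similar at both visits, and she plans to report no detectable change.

1. When does the usual fixed-serum comparison mislead?

It misleads with influenza antigen, because pooled IgG already drives CD107a and CD25 at baseline. That calls for paired plasmas on identical cells, plus IFN-γ measurements in intact and IgG-depleted serum.

2. Does that apply here?

No. Her wells contain no influenza antigen for those antibodies to bind, and K562 cells trigger degranulation without antibody.

3. How should she proceed?

She should report the paired difference and its confidence interval as planned. Vaccine findings differ between laboratories, so she should check repeatability with spare aliquots.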